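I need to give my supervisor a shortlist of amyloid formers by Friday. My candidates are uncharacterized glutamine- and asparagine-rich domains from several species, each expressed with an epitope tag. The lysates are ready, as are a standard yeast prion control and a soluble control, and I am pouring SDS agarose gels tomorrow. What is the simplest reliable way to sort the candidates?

A quick shortlist based on smears that disappear with boiling could omit your toughest amyloids. Some stay partly polymeric when boiled, and some cannot get into the gel until then.

Divide each lysate in 1% SDS sample buffer between two tubes. Give one 7 minutes at room temperature and the other 7 minutes in boiling water, then run them side by side. Once your prion control has collapsed with heat, shortlist every candidate that smears in either lane, even if its unheated lane is empty. Confirm those with thioflavin T.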